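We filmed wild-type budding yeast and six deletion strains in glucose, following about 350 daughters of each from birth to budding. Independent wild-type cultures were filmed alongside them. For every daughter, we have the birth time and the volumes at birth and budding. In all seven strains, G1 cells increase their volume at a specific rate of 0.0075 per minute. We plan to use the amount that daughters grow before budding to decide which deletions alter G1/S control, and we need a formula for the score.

A daughter growing exponentially at specific rate μ for a G1 lasting T minutes buds at V_exit = V_birth × exp(μT). Her log volume gain is therefore G = ln(V_exit/V_birth) = μT.

For mutant and wild-type daughters born at the same size, subtraction gives

ΔG = μ_wt × (T_mut − T_wt) + (μ_mut − μ_wt) × T_mut.

The first term reflects timing, and the second reflects growth rate. The second causes trouble when a mutant grows slowly, because slower daughters hardly extend G1 to compensate. Their reduced gain then resembles early G1 exit, and they must be scored in minutes.

Here every strain grows at 0.0075 per minute, so the second term vanishes and ΔG = 0.0075 × ΔT. Volume gain faithfully reports timing, and the planned comparison can go ahead.

1. Keep daughters born at least 100 minutes before filming stopped, so that late budders are fairly represented. Aim to retain at least 100 per strain, or 300 for confirmation.
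2. Calculate G for each daughter.
3. Because small newborns wait longer and have larger G, match birth sizes. Divide the overlap of the central 80% of mutant and wild-type birth volumes into ten bins of equal width.
4. Subtract the wild-type median G from the mutant median in each bin, and average the differences to obtain the score.
5. Run a rank-sum test per bin. Compare −2Σln(P) with a chi-squared distribution with 20 degrees of freedom, initially requiring a combined P below 0.001.
6. Score the wild-type cultures against one another to estimate false positives and choose a minimum effect.

A negative score suggests that the deleted gene restrains G1/S, and a positive score suggests that it promotes the transition. At this growth rate, a score of −0.075 would mean budding ten minutes early. Since budding is the endpoint, a hit could also act on bud emergence.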